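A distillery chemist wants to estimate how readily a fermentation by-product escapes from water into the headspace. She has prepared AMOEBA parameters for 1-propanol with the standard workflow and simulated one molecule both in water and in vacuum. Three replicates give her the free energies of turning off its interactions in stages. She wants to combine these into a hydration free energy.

Free energy is a state function, so any path from gas to solution will serve. First remove the solute's electrostatics in vacuum, at a cost A. Move it into water with no solute–water interactions, which costs nothing at equal concentrations. Then restore its van der Waals interactions and its electrostatics. If turning these off in water costs V and E, restoring them contributes −V and −E. Hence ΔG(hydration) = A − E − V.

The term E reflects hydrogen bonding, and therefore the hydroxyl oxygen quadrupole, which is conventionally scaled to 0.6–0.7. The effect of scaling grows roughly with the number of hydroxyls. In dilute glucose and its 1→4 oligomers, it adds up to a shortfall of several kcal/mol or more, and full quadrupoles are preferable.

Here the solute is 1-propanol, a small alcohol with one hydroxyl, which is the class of molecule the correction was tuned on. She should therefore keep her standard parameters, evaluate A − E − V for each replicate, and report the mean and spread.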